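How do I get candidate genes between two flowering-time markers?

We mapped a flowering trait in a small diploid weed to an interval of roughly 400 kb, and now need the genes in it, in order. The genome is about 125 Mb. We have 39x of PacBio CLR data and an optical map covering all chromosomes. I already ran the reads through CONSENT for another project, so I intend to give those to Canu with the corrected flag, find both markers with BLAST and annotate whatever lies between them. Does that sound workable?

Your gene list depends on continuous sequence across 400 kb, so change the Canu input first. With CONSENT substituted for its own correction, Canu can deliver contigs of just tens of kilobases and omit something like a third of a genome this size. Your markers would probably land on separate pieces, and the causal gene might be absent.

1. Hand Canu the original CLR reads and let every stage run. If you already have a collapsed assembly, do this before adjusting any thresholds.
2. Build miniasm alternatives from both the CONSENT reads and the originals, polishing the latter to clear read errors. Miniasm may cope well with reads that ruin Canu, though correction can also shorten its contigs.
3. Compare the finished assemblies from your full data. A small trial genome may reveal nothing wrong, and simulations may favor Canu when miniasm would really do better.
4. Look for both overall length and sequence in contigs exceeding 50 kb to be close to 125 Mb. Assess base accuracy, since indels disrupt gene predictions. Add NGA50 and misassemblies if you have a suitable reference, or use NG50 otherwise.

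Your map may then extend the miniasm contigs made from corrected reads.

5. Cut those contigs in silico and align them to the map, accepting low scores too. Individual reads lack enough sites for this.
6. Give the map fragments sequential numbers, separately for each chromosome.
7. Tag each read with the fragments under its best contig alignment, unless that contig has no placement.
8. Close numbering gaps left by unused tags within each chromosome.
9. Run Kermit to remove overlaps between reads without matching or neighboring tags. Switch off label propagation to avoid losing length.

The evidence is slim, especially for real maps, so check for a modest improvement over the unguided version. Then find your markers in the best assembly, confirm that they share a contig consistent with the map, and annotate the interval.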